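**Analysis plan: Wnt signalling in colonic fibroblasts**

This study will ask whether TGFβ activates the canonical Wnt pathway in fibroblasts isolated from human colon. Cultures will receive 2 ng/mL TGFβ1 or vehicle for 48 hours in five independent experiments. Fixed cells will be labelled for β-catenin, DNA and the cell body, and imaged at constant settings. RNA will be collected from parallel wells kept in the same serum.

**Endpoint.** The primary endpoint will be each cell's background-corrected nuclear mean divided by its background-corrected cytoplasmic mean. Nuclear intensity alone is unsuitable because TGFβ can expand the entire β-catenin pool, including its dephosphorylated fraction, without inducing canonical transcription. Division removes a proportional increase.

**Controls.** Secondary-only cells will supply a background for each compartment. APC siRNA, compared with non-targeting siRNA, must raise the ratio before we interpret a negative result.

**Processing.** DNA staining will define nuclei, and the remainder of each cell will count as cytoplasm. Median ratios will be compared as five treatment–vehicle pairs and tabulated with both intensities. Any change in spreading will prompt reanalysis with a perinuclear ring.

**Decision rule.** Joint increases in nuclear intensity and ratio will support activation. Higher intensities in both compartments without a higher ratio will be reported as accumulation without nuclear enrichment. No validated numerical cutoff exists.

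**Verification.** Prior evidence is narrow and inconsistent between laboratories, so we will check our interpretation against AXIN2 in the parallel RNA. Conclusions will apply to 48 hours only.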